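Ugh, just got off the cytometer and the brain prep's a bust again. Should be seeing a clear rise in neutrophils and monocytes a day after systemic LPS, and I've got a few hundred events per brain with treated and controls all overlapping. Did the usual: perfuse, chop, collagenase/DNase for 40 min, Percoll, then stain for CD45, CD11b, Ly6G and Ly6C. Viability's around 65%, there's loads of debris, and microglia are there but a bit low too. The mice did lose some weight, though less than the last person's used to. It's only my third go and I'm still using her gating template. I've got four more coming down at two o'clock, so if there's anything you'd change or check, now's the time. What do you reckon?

I reckon you're losing cells in the prep, probably at the Percoll, since microglia are low too. Before two, make fresh isotonic Percoll (nine parts to one of 10x PBS) and dilute to 30%. Spin at 700 g for 20 minutes at room temperature, brake off, remove all the myelin and keep the pellet. Cut digestion to 25 minutes and triturate gently.

Save some suspension before Percoll and compare yields with counting beads. If the loss is there, try myelin removal beads next time.

Stain spleen or blood alongside to reset her gates and threshold, use Fc block, and acquire the whole tube.

Weak LPS is my second suspect, so check the dose, lot and blood neutrophil percentage against controls. If that's unchanged, make fresh stock before dosing more mice.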